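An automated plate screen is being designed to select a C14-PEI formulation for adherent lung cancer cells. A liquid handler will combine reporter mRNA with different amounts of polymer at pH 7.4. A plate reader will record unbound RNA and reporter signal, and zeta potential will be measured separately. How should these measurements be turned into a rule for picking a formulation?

Begin with what produces each number. Encapsulation is 1 − (free RNA/total RNA), so it approaches one whether the bound RNA sits in small particles or large clumps. Zeta potential reflects surface charge, which both can share. Neither number therefore fixes diameter.

Indeed, mass ratio 4 gives nearly complete encapsulation and about +40 mV while forming micron-sized aggregates. It also lowers viability and far outshines ratio 8. It follows that minimizing polymer and maximizing signal both select the more toxic preparation.

The rule must therefore include size and survival directly. At fixed RNA dose, screen ratios 4, 8 and 16. Measure diameter after complexation and in medium, then viability and signal, with medium-only, untreated and polymer-only controls. Accept the lowest dispersed, tolerated ratio that expresses enough.

Two changes restore small size and viability: doubling the polymer or mixing at pH 5.4. The second loses more expression, so doubling comes first. Set the default to ratio 8, using 500 ng mRNA and 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4, for 1 hour at room temperature.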